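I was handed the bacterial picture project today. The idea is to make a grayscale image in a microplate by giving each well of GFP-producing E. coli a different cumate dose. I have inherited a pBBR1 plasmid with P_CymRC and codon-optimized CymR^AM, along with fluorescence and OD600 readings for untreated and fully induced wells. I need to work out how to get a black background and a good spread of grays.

Each well glows as far as CymR lets transcription through. My repressor's S110G and A171V substitutions allow extra expression without cumate and narrow the graded range, so adjusting doses cannot darken my background.

I will restore Ser110 and Ala171 together, keeping P_CymRC and the codon-optimized cassette. That should beat both the inherited and canonical circuits for darkness, though the evidence is narrow, so I will compare all three on pBBR1. I will test solvent alone and a few micromolar to about 200 µM cumate, then choose grays from blank-corrected fluorescence divided by blank-corrected OD600.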